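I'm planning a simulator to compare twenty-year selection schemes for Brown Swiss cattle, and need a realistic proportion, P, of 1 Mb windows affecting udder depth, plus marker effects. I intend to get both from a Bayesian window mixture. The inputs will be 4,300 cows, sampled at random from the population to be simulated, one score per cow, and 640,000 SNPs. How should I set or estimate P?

Most people would first ask whether your cows represent the population, but random sampling takes care of that. My concern is that you want to learn how sparse a signal is from about 150 candidate predictors for every record. Given so much choice, a model may find something resembling signal wherever it looks, and the apparent sparsity disappears.

For you, that would mean windows being credited with effects on udder depth that they don't have. Your simulator would inherit too many loci, each too small, and could misjudge how quickly selection uses up genetic variance.

On a full panel like yours, a common-variance mixture can switch on almost every window, probably because the markers fit residual noise. Letting variances differ by window fails in another way, with P hardly leaving its initial value. So learn P from roughly 50,000 evenly spaced SNPs under a common variance, and treat it as fixed afterwards.

In that pilot, give SNPs in an included window of m markers an inclusion probability of min(1, k/m), with k = 10. Set the prior mean of the variance to Va/(H × P₀ × W × k), where Va is additive genetic variance, H is mean heterozygosity, W is the window count and P₀ is the starting value. Try both 0.04 and 0.4, and distrust answers that follow them or approach one. For marker effects, fit all SNPs with P fixed, k = 2 and the prior recalculated. Recovery hasn't been established for real traits, so check it on simulated ones using your own genotypes.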